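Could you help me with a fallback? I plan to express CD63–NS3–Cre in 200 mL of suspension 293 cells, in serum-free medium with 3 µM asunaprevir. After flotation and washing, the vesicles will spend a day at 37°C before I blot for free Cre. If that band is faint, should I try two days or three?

Both options assume that a reaction held back in cells will restart in purified material. Lifting a block only helps if the new surroundings support the reaction, and otherwise extra time leaves you with what you harvested.

Your postponed reaction is Cre release, which does stall in isolated vesicles, for reasons nobody has established. Cre loaded under asunaprevir stays almost entirely tethered, and even 72 hours of warming frees no appreciable extra. You would lose days and might discard a usable construct.

Change the production step by leaving out asunaprevir. Cleavage appears slow enough for some intact fusion to reach forming vesicles and release Cre there. Harvest at 48 hours, isolate at 4°C, and blot without warming, using a small inhibited culture to mark the fusion. If free Cre is still scarce, alter the linker or culture conditions.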